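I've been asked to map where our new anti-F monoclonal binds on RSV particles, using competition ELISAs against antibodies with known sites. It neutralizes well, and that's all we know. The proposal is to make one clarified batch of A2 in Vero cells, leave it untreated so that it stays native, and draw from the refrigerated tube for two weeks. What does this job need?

Leaving the virus untreated won't keep it native. Its prefusion F will drop sharply overnight and be nearly gone by day three. If our antibody needs that form, I could mistake it for a poor binder and have nothing to map.

I'll harvest at 60–63 hours, scrape and clarify cold, skip sonication, and run the main competitions that same day. For the later plates, I'll slow the loss by immediately fixing the remainder with about 0.05% formaldehyde at 25 °C for 24 hours. I'll base the map on the harvest-day plates.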